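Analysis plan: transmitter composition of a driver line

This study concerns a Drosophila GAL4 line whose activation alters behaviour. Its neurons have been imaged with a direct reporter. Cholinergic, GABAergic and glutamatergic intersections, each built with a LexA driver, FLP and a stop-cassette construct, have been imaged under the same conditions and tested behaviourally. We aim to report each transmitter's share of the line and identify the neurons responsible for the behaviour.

Composition will be measured within the parent genotype. Intersections use different genotypes and reporters and may label additional cells, which would inflate fractions and shrink remainders however reproducible the counts.

For each GABA-stained parent brain, we will divide the number of cells positive for both reporter and GABA by all reporter-positive cells. ChAT and VGlut will be scored likewise by in situ hybridisation, since their antibodies label cell bodies poorly.

We will also sum the three intersection counts. An excess over the parent beyond counting error will indicate overlap, outside cells or both. Totals can approach double the parent, but the evidence is too limited to supply a correction factor. A matching total will not prove nesting, because losses can offset additions.

GABA staining of every intersection will assess purity and overlap. We will compare positions, projections and brightness across genotypes, and look for leak in controls lacking FLP.

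Until composition is measured, counts will appear separately with genotype, spread and sample size, without percentages or remainders. Phenotypes will be assigned to driver combinations, acknowledging that outside cells could contribute.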